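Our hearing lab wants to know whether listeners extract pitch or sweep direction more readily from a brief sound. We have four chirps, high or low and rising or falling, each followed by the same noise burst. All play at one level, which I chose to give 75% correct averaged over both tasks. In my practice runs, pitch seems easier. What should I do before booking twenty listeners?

First find out whether the four chirps are equally audible. If the burst hides the low ones better, a listener who hears only noise can answer "low" and usually be right. That trick is useless for direction, so pitch gains an advantage that your 75% average cannot reveal.

Run a chirp-or-no-chirp pilot with the same burst, omitting the chirp on half the trials. Mix all four sounds across delays ranging from undetectable to obvious. For each listener, chirp and delay, compute d′ = z(hit rate) − z(false-alarm rate) from the shared noise-only trials, and bootstrap intervals. Compare chirps at the middle delays, adjust their individual levels, and retest until detection is similar.

If low and high chirps are heard with probabilities a and b, and listeners guess "low" on a fraction c of unheard trials, pitch gains (c − 0.5)(b − a)/2. Make this small beside your expected effect, then use those levels in both tasks.

This remedy is reasoned from visual masking and is unproven, so keep a detection block to check it.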